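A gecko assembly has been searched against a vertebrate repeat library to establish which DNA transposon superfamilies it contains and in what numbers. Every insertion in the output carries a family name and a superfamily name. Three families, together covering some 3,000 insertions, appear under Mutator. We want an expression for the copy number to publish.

Let family f have n(f) insertions, and let L(f) be 1 if the library calls it Mutator and 0 otherwise. The software reports Σ n(f)L(f). Searching measures only n(f), so one mistaken L(f) misassigns an entire family, and tighter thresholds never test it.

We therefore need independent evidence. Set V(f) to 1 if the translated consensus aligns with trusted Mutator transposases across the DDE residues and adjoining conserved blocks, or shares termini and target site duplications with a family that does. Otherwise set it to 0. Publish Σ n(f)V(f), listing other hits separately. A zero means "none confirmed", since genuine elements can lose the domain.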